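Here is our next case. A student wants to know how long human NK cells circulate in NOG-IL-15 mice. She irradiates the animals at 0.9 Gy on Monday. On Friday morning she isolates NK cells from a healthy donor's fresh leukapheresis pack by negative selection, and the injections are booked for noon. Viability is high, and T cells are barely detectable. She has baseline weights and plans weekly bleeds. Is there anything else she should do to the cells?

No, she can wash them and inject on schedule. You may be thinking of the weight loss that can strike these mice a day or two after transfer. That arises with NK cells highly activated by expansion on feeders and cytokines, and we give those cells two to four days in cytokine-free medium beforehand. But look at where hers came from. They were isolated that morning and never stimulated, so there is no culture-driven activation to wind down. She should proceed with her usual weighing, humane endpoints and weekly bleeds.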